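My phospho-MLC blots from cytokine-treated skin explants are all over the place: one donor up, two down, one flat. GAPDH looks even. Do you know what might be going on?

My best bet is variation in harvesting. MLC phosphorylation changes within minutes of handling, and even GAPDH tells you nothing about how well it was preserved.

1. Phosphate may be lost during processing. Snap-freeze immediately, pulverize frozen, and precipitate in cold 10% TCA in acetone with 10 mM DTT before washing with acetone and dissolving in urea or SDS buffer. Avoid heat or dispase separation.

2. The pieces may contain different amounts of myosin. Vessels and arrector pili muscles can swamp the epidermal signal, so trim the dermis consistently and normalize to total MLC.

3. You may be catching different points in a transient response. Rest explants overnight, then sample at 1, 6 and 24 hours with matched controls.

4. Some donors may not be responding. Check a suitable target for your cytokines, such as phospho-STAT3 or CCL20. Don't assume it's the two that went down, since psoriasis-like cytokines can lower phospho-MLC in reconstructed epidermis at 24 hours while raising it in monolayers. Explants may do the same, though that is uncertain.

The quickest test is to process three untreated pieces from one donor separately, alongside one given 20 µM Y-27632 for an hour or two, which should reduce the band. If the untreated pieces scatter as much as your donors, the problem is sampling or handling. If they agree, the donor differences may be real, and I'd stain sections to measure the epidermis layer by layer.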